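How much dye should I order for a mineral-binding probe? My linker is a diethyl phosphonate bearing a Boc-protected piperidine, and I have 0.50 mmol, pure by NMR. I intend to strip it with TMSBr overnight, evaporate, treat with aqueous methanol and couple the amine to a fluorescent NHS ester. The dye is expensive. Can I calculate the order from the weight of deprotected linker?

That weight could overstate how much linker can couple. Ester cleavage generates ethyl bromide, which can turn your newly exposed piperidine into a tertiary amine that cannot form the dye amide. This can happen at room temperature with no added base.

Trap it during deprotection using 3-mercaptopropyl silica plus triethylamine. For your whole batch, use 2.0 mmol of each, meaning 2.0 g of dry silica at 1.0 mmol thiol/g. Precedent is limited, so try a tenth of everything first. Slurry both with the linker in dry acetonitrile under nitrogen, add 4.0 mmol of TMSBr dropwise at 0 °C, and stir at room temperature until LC-MS shows full deprotection. Filter, rinse with acetonitrile, evaporate and hydrolyze for an hour in aqueous methanol, including an aqueous methanol wash of the silica.

Desalt by ion exchange, then look for material 28 mass units heavy. Methylene signals near 3.2 ppm suggest N-ethylation, while those near 3.9 ppm suggest leftover ester. Base your order on the verified secondary amine.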